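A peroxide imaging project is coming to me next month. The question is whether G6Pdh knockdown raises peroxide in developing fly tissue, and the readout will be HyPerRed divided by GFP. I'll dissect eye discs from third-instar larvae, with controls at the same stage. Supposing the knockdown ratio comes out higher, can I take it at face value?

Calling that result unreliable just because it combines a redox sensor with G6Pdh knockdown would throw away a sound measurement. The worry I remember concerns older adult neurons after weeks of pentose phosphate pathway knockdown. There, on anecdotal evidence, HyPerRed and the NADPH sensor iNap1 seem to go dark while controls keep more of their signal.

My samples are larval eye discs. HyPerRed remains measurable in that tissue, and G6Pdh knockdown raises its baseline ratio to GFP. Whatever happens to the sensor in an old brain, it gives me no reason to redesign this experiment or add an ageing cohort.

So the job needs ordinary care. I'll match larval stages, dissect both genotypes in the same sessions, and hold laser power and detector gain constant. I'll draw comparable regions, subtract background from each channel, and divide red by green to get one value per disc, averaging discs from the same larva. Then I'll compare genotypes across independent crosses. If the knockdown ratio is higher, I'll report it as increased peroxide.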